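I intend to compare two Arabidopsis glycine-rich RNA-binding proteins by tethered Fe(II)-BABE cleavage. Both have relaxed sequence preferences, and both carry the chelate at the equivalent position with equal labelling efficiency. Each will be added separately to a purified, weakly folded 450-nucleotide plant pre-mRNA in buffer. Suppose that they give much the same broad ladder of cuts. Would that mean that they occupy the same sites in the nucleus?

Unequal labelling is the standard worry in such comparisons, and your matched efficiencies dispose of it.

However, each protein is being tested alone on a substrate full of passable binding sites. Two molecules with different favourites can look alike in that setting, because both also spread over the same large pool of mediocre positions.

Your shared ladder could thus mostly reflect which parts of the transcript are exposed. It would not show common nuclear sites, and could make distinct proteins seem redundant.

Limited experience with splicing-regulator probing shows that a small amount of nuclear extract can bring specific cuts out of the background. Its proteins probably crowd the conjugate off poor sites, more than repaying the loss of radicals to scavengers. Whether plant extract does likewise needs testing, particularly as contaminating catalase could remove the peroxide.

Try each conjugate at roughly tenfold excess over 0.1 µM RNA, both in buffer and in 9% nuclear extract with 1 mM ATP and 20 mM creatine phosphate. Express the bands relative to mock-conjugated cysteine-free protein in the matching mixture. If the extract helps, particular cuts should stand out more clearly on repeated runs. Compare your proteins using those cuts, once site mutations have confirmed them.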